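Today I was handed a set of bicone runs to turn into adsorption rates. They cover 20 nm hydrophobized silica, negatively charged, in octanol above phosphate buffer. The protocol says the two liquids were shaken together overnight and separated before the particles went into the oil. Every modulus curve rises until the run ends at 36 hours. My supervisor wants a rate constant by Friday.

The overnight shaking is what catches my eye, because it means the silica entered water-saturated octanol. That stops water transfer, but dissolved water appears to aggregate these particles. They could have been sinking from the start onto an interface that repels them, and the bicone would count the deposit as film. Stokes' law for single particles would miss this.

The mechanism rests on indirect evidence, so I will test it. I will leave dispersions in dry, partly wet and saturated octanol, and dry octanol over buffer, for 36 hours, copying the cell's material and oil depth H. I will watch for haze and measure the mass concentration lost, Δc. With particle density ρ and diameter d, the deposit is about ΔcH/(0.6ρd) monolayers. If water drives the loss, I need new runs in dried oil, cut off before appreciable deposition.

Separately, I will compare pendant drop tension with a blank across several pH values. If haze appears and tension stays unchanged, Friday's report will say probable sedimentation, with sparse adsorption not excluded, and give no rate constant.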